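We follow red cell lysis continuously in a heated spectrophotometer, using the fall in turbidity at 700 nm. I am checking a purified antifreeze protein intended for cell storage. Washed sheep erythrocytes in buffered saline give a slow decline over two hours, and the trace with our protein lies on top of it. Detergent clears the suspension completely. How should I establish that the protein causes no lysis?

Add a cuvette containing bovine serum albumin in the same saline, matched to your protein's molarity, and another matched by mass if their sizes differ widely. Protein can suppress the lysis that washed cells undergo in saline alone, so your overlapping traces could reflect protection and damage offsetting each other.

Run all conditions together, keeping cells evenly suspended. At each time, convert optical density (OD) to approximate percent lysis with 100 × (OD_albumin − OD_test) / (OD_albumin − OD_detergent). Plot saline separately. If it declines faster than albumin, it was an unsuitable zero.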